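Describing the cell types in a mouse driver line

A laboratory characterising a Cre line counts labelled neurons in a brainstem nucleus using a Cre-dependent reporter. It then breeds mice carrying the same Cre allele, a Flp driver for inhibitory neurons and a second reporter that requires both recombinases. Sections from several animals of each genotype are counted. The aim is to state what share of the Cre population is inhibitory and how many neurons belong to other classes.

The customary calculation divides the intersection count by the parent count and treats the difference as the remaining classes. Its weakness is the assumption that every intersection cell lies within the counted parent population. The animals carry different reporters, which need not reveal the same cells. Any outside cells raise the apparent share and lower the remainder, and counting more mice does not remove this bias.

In flies, transmitter intersections can sum to almost twice their parent. The evidence is limited and the cause uncertain, so it provides no correction factor for mice. Each line needs its own checks.

1. Count the parent and the intersections for all major transmitter classes in the region, matching age, boundaries, imaging and counting rules. One intersection being smaller than the parent does not show that it is contained within it.
2. Add the intersection counts. A total exceeding the parent beyond counting error indicates overlapping classes, outside cells or both. Agreement is inconclusive, since omissions can cancel additions.
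3. Apply an independent inhibitory marker to every intersection. This measures purity in the inhibitory one and overlap in the others. If mutually exclusive classes still outnumber the parent, suspect outside labelling. Purity alone says nothing about membership.
4. Compare cell positions, projections and brightness across genotypes, and examine controls lacking each recombinase for leak.
5. Make the decisive measurement in the parent genotype itself. Detect inhibitory neurons, for example by Vgat in situ hybridisation. For each animal, divide the number of cells carrying both reporter and marker by the number carrying the reporter. Subtraction is valid here, because both labels are scored on the same parent cells.

Until the last step is complete, report separate counts with genotype, spread and sample size, without a percentage or remainder. Name each population after its drivers, and allow that outside cells may contribute to any phenotype obtained with the intersection.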